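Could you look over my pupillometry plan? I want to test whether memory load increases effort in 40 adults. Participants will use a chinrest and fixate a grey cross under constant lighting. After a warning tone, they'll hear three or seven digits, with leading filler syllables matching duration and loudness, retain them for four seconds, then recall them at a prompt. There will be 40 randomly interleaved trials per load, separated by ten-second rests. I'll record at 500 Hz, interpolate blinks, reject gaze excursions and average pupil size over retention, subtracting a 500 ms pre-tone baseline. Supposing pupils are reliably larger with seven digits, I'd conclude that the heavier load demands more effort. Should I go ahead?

The pupil responds to light, focusing distance and arousal as well as effort, so I first want to know whether anything besides load differs between conditions. Displayed digits would bring differences in luminance, but yours are spoken while the cross and lighting stay constant. Eye rotation can change apparent pupil size, and people often look away when thinking hard, but the chinrest and gaze rejection address that.

Next I wonder about timing. Seven digits would ordinarily mean more sound and a longer wait than three, and the pupil is slow enough to carry that difference into retention. The fillers match duration and loudness, and placing them first means both lists end at the same point. Listeners may recognise an easy trial from the fillers and relax, but that is itself a response to lower demand. Dilation built up during encoding will also persist into retention. That would matter for a claim about maintenance alone, whereas yours concerns load generally.

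Could the baseline be biased? With random interleaving, participants cannot know the load before the tone. Ten seconds should allow most of the previous dilation to subside, and any remainder should affect both conditions similarly. Recall falls after the measurement window, and although preparing a longer answer may contribute, that overlaps closely with the rehearsal you want to capture.

I also consider overload, since pupils can shrink when people give up. Seven digits is around a typical adult's span, so most should stay engaged, and occasional disengagement would tend to weaken your effect rather than create it.

I would go ahead as planned. I am fairly confident that the risk of a misleading difference is low, and that reliably larger pupils with seven digits would support your conclusion that the heavier load demands more effort.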